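Plate counts are meant to tell how many bacteria in a culture can still grow. Strains stressed by making fatty acids, however, can keep producing new colonies for days, probably because injured cells restart at different times. An overnight count writes off survivors that have yet to appear.

Drug screens can mislead similarly. Some cancer cell lines seem resistant to an inhibitor of the enzyme MTAP at six days, when a faster line has already responded, yet are highly sensitive by twelve. They possibly compensate at first by making more enzyme. In both assays, a timetable suited to quick cases turns lateness into apparent inability. We ask calorimetry users to bear this in mind when booking.

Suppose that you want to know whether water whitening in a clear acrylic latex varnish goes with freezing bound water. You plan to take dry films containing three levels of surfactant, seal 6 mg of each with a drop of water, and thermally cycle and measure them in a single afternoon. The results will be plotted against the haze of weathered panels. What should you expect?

The afternoon is your overnight count, and the cold freezing peak is the colony that hasn't surfaced. Nothing in a varnish is recovering or compensating, and the lag probably comes from slow water penetration, but the error runs the same way. The peak may well be absent from all three films, with total bound water low by roughly 15–50%. You could dismiss a link with whitening without having tested it.

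A plate can simply be read again, whereas here the waiting belongs before loading. Immerse weighed dry films in excess deionized water for seven days, because ordinary cycling in the pan does not do the same job. Match their thickness and annealing, and track uptake by weighing spare pieces daily. Book the instrument for the end of that week, seal the soaked pieces, and integrate the cooling signal between about −40 and −50 °C.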